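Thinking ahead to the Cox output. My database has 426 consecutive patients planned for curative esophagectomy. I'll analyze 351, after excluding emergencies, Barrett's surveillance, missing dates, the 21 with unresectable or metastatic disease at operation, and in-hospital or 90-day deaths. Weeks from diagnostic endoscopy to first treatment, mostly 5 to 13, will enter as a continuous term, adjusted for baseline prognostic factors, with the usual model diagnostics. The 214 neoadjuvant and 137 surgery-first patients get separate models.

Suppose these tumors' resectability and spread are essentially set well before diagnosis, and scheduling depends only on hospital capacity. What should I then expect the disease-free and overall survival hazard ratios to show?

Let's follow the 426 patients from endoscopy to the model. They wait, start treatment and reach surgery, and along the way we leave 75 behind. The 21 with unresectable or metastatic disease deserve the closest look. If waiting caused their progression, removing them would hide the harm and leave us with a favorably selected group of long waiters. Under our supposition, though, their disease was set before diagnosis, so they drop out regardless of their wait. Capacity-driven scheduling also means that sicker patients are not being moved up the queue.

Next we lose the in-hospital and 90-day deaths. To distort the hazard ratio, that loss would need to depend appreciably on waiting time, for example through nutritional decline. That is possible in individuals, but nothing here suggests a sizeable effect over these few weeks. The exclusion mainly restricts our conclusion to resected patients who survive the postoperative period.

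Finally, we turn each remaining patient into a survival time. If we count from diagnosis, long waiters get extra weeks during which they had to survive to be included, nudging the ratio below 1. If we count from surgery, they start slightly further along their disease course, which can nudge it upward. But we are comparing a spread of about eight weeks with events unfolding over years, so we get roughly 1% per week or less. Our confidence intervals will probably span roughly 5 to 10% per week on either side. Counting from diagnosis with delayed entry at 90 days after surgery deals with the guaranteed survival.

We should therefore expect hazard ratios close to 1.00 per week for both disease-free and overall survival, in both treatment groups, with confidence intervals that will most likely include 1. The 137 surgery-first patients will probably give the wider intervals. Under these assumptions, that null result correctly reflects no effect of waiting across roughly 5 to 13 weeks.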